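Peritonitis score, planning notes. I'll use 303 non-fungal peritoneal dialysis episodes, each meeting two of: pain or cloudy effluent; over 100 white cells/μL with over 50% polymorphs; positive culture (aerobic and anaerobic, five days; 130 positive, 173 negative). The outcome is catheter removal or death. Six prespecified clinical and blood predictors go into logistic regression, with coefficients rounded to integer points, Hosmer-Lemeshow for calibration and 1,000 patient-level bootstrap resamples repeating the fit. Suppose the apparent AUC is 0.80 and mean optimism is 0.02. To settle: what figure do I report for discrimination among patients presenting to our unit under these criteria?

Report an optimism-corrected AUC of 0.78 (0.80 minus 0.02), labelled as internally validated, with a confidence interval and the apparent value alongside. The predictors were prespecified, so repeating the fit, rounding included, captures the overfitting, and resampling by patient keeps repeat episodes together.

The culture-negative share is high at 57%, which makes me wonder whether some episodes are sterile inflammation. That would matter for a claim about confirmed bacterial peritonitis, or about a unit with a different case mix. But all 173 met the other two criteria, and our future patients will qualify in the same way, so these episodes belong in the estimate. For our unit, 0.78 stands.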